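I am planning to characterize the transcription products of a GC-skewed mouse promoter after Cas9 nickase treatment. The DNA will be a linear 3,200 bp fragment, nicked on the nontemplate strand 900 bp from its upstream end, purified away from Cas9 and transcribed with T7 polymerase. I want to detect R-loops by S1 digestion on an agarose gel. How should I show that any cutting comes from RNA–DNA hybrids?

The usual control is to add RNase H and expect S1 sensitivity to vanish, but a nontemplate nick can reverse that result. On nicked, transcribed SNRPN DNA, the hybrid shields the template strand, and removing the RNA with S1 present lets S1 break the molecule. Expect this with your mouse fragment, and check it as follows.

Prepare nicked and unnicked DNA, each transcribed and untranscribed. Give all four no enzyme, S1 alone, RNase H alone, or both together. Confirm efficient nicking first, and choose an S1 dose that barely cuts the nicked, untranscribed sample.

Look for a sharp 900 bp fragment ending at the nick. Allowing an estimated 100–200 nucleotides of hybrid, the remainder should form a smear around 2,100–2,200 bp. Verify RNA removal independently through loss of the S9.6 antibody supershift, since removing RNA need not restore the duplex.

If strong cleavage requires the nick, transcription and both enzymes, count it as support for a hybrid at the nick, even though RNase H increased the cutting.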